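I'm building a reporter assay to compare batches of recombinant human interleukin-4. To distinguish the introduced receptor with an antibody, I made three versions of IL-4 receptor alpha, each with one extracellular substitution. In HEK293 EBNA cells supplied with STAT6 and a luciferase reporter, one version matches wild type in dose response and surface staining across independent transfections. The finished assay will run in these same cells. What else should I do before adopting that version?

Adopt it, and move on to ordinary assay validation in your HEK293 EBNA cells. A normal result in a production line needs confirmation elsewhere when it is meant to predict behaviour in other cells, such as a patient's tissue, because production cells can sometimes hide a receptor defect. Your receptor only has to work in the line where you have already tested it. Results from another cell type would not change your choice.

Fix the DNA dose below saturation, and standardise cell density, serum conditions and stimulation time. Keep unstimulated wells and an empty-vector control, so that you know how much response comes from the cells' own receptors. Correct for transfection efficiency if you continue with transient expression.

On each plate, run full dilution series of a reference interleukin-4 preparation and the test batches. Fit four-parameter logistic curves, check that they are parallel, and calculate relative potency as reference EC50 divided by test EC50. Finally, confirm that potency estimates are reproducible across days and over the passages you intend to use.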